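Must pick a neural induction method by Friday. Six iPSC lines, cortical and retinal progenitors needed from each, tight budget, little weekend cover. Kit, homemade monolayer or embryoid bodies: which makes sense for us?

Go with homemade embryoid bodies. One inexpensive workflow gives you both fates and tolerates free weekends, whereas monolayers and most kits favor cortex and usually need daily feeding.

- Start on a Tuesday, seeding 3,000 to 9,000 cells per low-attachment well with 10 µM Y-27632. Wean into DMEM/F12 with N2, nonessential amino acids and 2 µg/mL heparin by Friday.
- For cortex, give half the aggregates 100 nM LDN193189 and 10 µM SB431542 for the first week.
- For retina, omit those inhibitors and add about 50 ng/mL BMP4 on day 6, a Monday. Dilute it through half medium changes.
- Plate both on Matrigel around day 7 and feed Monday, Wednesday and Friday. Move retinal cultures into B27 without vitamin A around day 16.
- Around days 20 to 25, check FOXG1 with PAX6 for cortex and VSX2 for retina, since PAX6 alone marks both.

Expect retinal yield to vary, with perhaps one or two lines needing different BMP4 timing or aggregate sizes. Pilot two lines first, then run all six with the same reagent lots and freeze progenitors from good batches.

A homemade dual SMAD monolayer is better if uniform cortical cells become the priority and someone can cover weekends. Sustained dual inhibition can repress eye field genes in human monolayers, though not in every protocol, so compare RAX and VSX2 with and without SB431542 before using it for retina too. I'd buy a kit only to rescue a line that repeatedly fails cortical induction.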